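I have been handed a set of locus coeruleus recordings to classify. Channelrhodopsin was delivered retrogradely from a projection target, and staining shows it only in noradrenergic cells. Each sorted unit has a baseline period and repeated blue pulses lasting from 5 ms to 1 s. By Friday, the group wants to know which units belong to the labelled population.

My instinct is to demand prompt spikes, but that rule excludes indirect excitation, and these cells seem to inhibit their neighbours. Delay here mostly reflects weak photocurrent, so I could lose a third to a half of my responders. I will compare each 1 s pulse with the second before it and tag every unit whose firing consistently rises with an unchanged waveform, even if brief flashes do nothing. The evidence is limited and labs disagree, so I will ask for collision tests on some slow responders in our next recordings.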